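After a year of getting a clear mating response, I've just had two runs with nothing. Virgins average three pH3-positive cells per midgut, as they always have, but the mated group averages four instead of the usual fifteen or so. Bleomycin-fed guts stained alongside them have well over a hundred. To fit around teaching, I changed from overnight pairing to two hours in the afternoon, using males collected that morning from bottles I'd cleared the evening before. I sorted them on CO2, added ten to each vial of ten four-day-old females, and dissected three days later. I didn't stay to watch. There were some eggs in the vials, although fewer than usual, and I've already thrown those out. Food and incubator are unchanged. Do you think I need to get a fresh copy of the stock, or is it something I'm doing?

Your males are most likely too young, so most of the females never mated. I wouldn't replace the stock. Males from bottles cleared the previous evening are less than a day old and mate poorly, and yours had also had CO2 shortly beforehand. Overnight pairing would have allowed time to mature and recover, but two hours doesn't. Virgins lay unfertilised eggs, so the eggs don't prove mating, while the bleomycin result shows that the staining works and the stem cells can divide.

You can keep the short pairing with these changes:

- Age the males for three to five days away from females.
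- Sort both sexes at least a day beforehand, preferably two, and tip them together without CO2, using about fifteen males per ten females.
- Pair soon after lights-on if teaching allows, although mature males usually manage in the afternoon.
- Look in after fifteen and thirty minutes. Copulation lasts about twenty minutes, so you should see several pairs.
- Keep the vacated vials for two days at 25°C and check for larvae. Housing females singly after pairing tells you exactly which ones mated.

To settle it in one run, compare virgins, two hours with your young males, two hours with aged males, and overnight with aged males. Dissect ten to fifteen females per group at three days, as usual.

- If aged males restore both larvae and mitoses in two hours, you have your fix.
- If only overnight pairing works, the window is too short or badly timed. Set up pairings as you leave and separate them the next day.
- If females with larvae still have virgin-level counts, try males from another wild-type stock. Only if that fails too would I get a fresh copy of yours.

Meanwhile, look at the individual counts from the failed runs. One female in ten at fifteen, with the rest at three, gives almost exactly your average of four.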